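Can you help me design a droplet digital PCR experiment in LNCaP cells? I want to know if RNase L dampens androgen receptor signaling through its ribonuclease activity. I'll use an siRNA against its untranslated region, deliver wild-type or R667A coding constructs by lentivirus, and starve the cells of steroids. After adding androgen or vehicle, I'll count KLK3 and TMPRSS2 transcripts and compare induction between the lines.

Expect R667A to fail, but don't take that as your answer. In depleted LNCaP cells, Y312A restores the suppression of androgen signaling that R667A cannot, even though neither produces rRNA cleavage in HeLa cells given poly(I:C). Counting transcripts more accurately won't resolve that disagreement, so put your effort into the constructs.

First, transduce empty vector, wild type, R667A and Y312A in parallel. Y312A changes one contact with the activator 2–5A, giving you a separate way to disable the enzyme. Use that exact substitution, because the case for rescue hangs on it alone and the double activator-binding mutant K240/274N doesn't work. For each line, divide normalized transcript counts with androgen by those with vehicle. Rescue means that induction drops from the vector level to about the wild-type level.

Second, check protein and activity in these LNCaP lines. Use an immunoblot to make sure that any failing mutant is about as abundant as wild type, and assay rRNA cleavage in separate poly(I:C)-treated wells. Y312A might merely preserve protein interactions that R667A upsets, but it might instead keep some cleavage in prostate cells. Should it prove active, pick a different variant.

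Third, add residues 1–335, which contain the complete ankyrin repeats without the nuclease domain. Overexpressed on top of endogenous RNase L, this fragment suppresses androgen signaling, whereas residues 386–741 raise it. That argues against a need for cleavage. The shorter E265X doesn't rescue, so boundaries matter and a negative truncation result is no proof of catalytic dependence.

Fourth, repeat the fragment comparison against vector and full-length protein in knockout cells. Until then, you can't exclude help from enzyme that survives the siRNA.

Should all the inactive mutants fail, hold on to nuclease dependence as a tentative explanation. Should one suppress induction without detectable cleavage, and the fragment do so in knockouts too, conclude that this suppression doesn't require ribonuclease activity.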